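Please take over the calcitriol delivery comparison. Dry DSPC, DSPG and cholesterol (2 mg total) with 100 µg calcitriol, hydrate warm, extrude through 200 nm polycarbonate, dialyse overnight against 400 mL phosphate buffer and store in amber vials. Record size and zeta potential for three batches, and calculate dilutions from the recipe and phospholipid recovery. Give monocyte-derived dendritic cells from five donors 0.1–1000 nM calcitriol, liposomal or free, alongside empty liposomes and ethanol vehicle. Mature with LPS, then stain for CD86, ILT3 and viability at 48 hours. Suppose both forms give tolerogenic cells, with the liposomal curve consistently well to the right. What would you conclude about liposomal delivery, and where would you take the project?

A rightward shift could mean that liposomes deliver calcitriol less efficiently, but only if the concentration axis is right. Here the liposomal dose comes from the recipe and phospholipid recovery, which assumes that drug and lipid stay together throughout preparation.

That assumption is doubtful. The starting load is roughly 7 to 8 mol%, a lot for a tightly packed DSPC and cholesterol bilayer to accommodate, and excluded drug could precipitate and remain on the extrusion filter. Calcitriol also has three hydroxyl groups and leaves membranes much more readily than cholesterol does. The entire 100 µg dispersed in 400 mL would be only about 0.6 µM, so the dialysis bath, tubing and vessel could take up a substantial share overnight. Phospholipid recovery, size and zeta potential could all look normal, and three batches could lose drug equally. If only a tenth remained, equally effective delivery would appear tenfold less potent.

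Slow release from rigid bilayers or limited uptake could produce a real shift, but these curves cannot distinguish either from underdosing. Other explanations worry me less. Empty liposomes cover effects of the lipids on maturation, the vehicle and viability controls cover ethanol and toxicity, and amber vials limit light damage in storage. Any degradation during warm processing would simply add to the dosing error.

I would conclude that the preparation contains enough active calcitriol to produce a tolerogenic phenotype, but that its relative potency is unknown. My one change would be to measure intact calcitriol by HPLC in solvent-disrupted samples of each finished batch, close to dosing, and replot against measured concentration. If the curves converge, the project should turn to drug retention, and if the gap persists, to release and uptake. I think drug loss is likely to explain at least part of the shift, though I can't say how much.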